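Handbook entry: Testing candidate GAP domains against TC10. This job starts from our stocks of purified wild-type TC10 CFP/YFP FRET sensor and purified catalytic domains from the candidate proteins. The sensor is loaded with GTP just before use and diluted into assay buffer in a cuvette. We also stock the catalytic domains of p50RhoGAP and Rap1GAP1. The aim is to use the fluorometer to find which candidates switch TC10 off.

Use the standard cuvette assay. Cuvette readings can mislead when adherent cells must be trypsinized to get them into the instrument, because that treatment alone can drop a TC10 sensor from nearly fully active to baseline and leave a GAP nothing to lower. Here the sensor is a purified protein whose starting state is set by GTP loading. There are no cells to detach, so the procedure needs no change.

1. Record a buffer blank, exciting near 433 nm and collecting from 450 to 600 nm. Subtract it from each spectrum, because background distorts ratios.
2. Read GTP-loaded and GDP-loaded sensor at the same concentration. Calculate R as emission near 527 nm divided by emission near 475 nm. These two readings show how far the signal can fall.
3. Follow freshly loaded sensor alone over time. TC10 hydrolyzes GTP without help, so each candidate must be judged against this background decline.
4. Add each candidate to a fresh aliquot and follow R for the same period. Keep temperature, buffer and time since loading constant, because they affect the rate or the starting signal.
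5. Run p50RhoGAP and Rap1GAP1 in the same way. The first should speed the decline and the second should not. If the positive control fails, negative results tell you nothing.
6. Repeat with at least three independent loading reactions and compare initial rates with sensor alone, so that one poor loading cannot decide the outcome.

Record a reproducibly faster decline as evidence that the domain acts on the sensor in vitro. Whether the full-length protein regulates TC10 in cells is a separate question.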